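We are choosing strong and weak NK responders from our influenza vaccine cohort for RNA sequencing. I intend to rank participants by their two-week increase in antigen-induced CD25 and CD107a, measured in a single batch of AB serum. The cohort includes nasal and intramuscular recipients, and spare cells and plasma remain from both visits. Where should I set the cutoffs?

Re-rank participants by their gain in antigen-induced IFN-γ, measured in intact and protein G-depleted portions of that batch. Select the extremes within each cytomegalovirus serostatus group.

Your present ranking may be largely noise, since pooled antibodies already elevate both markers. CD25 reflects IgG and type I interferon, without demonstrable IL-2 dependence.

Classify antibody responders separately, by vaccine type, comparing CD107a on identical baseline cells given each person's before and after plasma. Intramuscular recipients may show increases. Published findings are mixed, so confirm direction and reproducibility in a subset before sequencing.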